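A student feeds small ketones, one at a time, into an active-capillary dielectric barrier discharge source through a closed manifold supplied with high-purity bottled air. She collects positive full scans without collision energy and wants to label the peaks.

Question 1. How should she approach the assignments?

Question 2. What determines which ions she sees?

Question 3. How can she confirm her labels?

Answer 1. Assign the main peaks first as fragments of MH⁺, which may itself be nearly absent. NO⁺ adducts are a poor first guess.

Answer 2. With water scarce, the dominant reagent can be m/z 29, probably N₂H⁺. Its proton transfer releases roughly 320–350 kJ/mol, more than twice what H₃O⁺ releases, which is enough to cleave the ketone.

Answer 3. The evidence covers few compounds, so she should check her blank for 29, then humidify the gas and collisionally dissociate the restored MH⁺. The major fragments should match her original scans.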